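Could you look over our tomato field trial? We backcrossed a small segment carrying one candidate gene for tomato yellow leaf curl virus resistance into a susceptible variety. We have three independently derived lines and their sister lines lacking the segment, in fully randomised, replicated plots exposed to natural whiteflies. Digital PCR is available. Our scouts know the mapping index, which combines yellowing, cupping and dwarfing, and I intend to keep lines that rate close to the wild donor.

You could end up throwing away lines that carry ten times less virus. A lone gene may relieve yellowing, say, while cupping continues and holds the index near the susceptible value. Changing the scoring and the benchmark matters most.

1. Revisit the mapping data. Expect partial protection if plants homozygous for the donor allele fared worse than the donor. Intermediate heterozygotes point to dosage, so check your lines' zygosity.

2. Have scouts record each symptom individually in coded plots, using uninfected plants of the same line as references. Use 1 for none, 2 for faint, 3 for clear (at least two leaves for foliar symptoms), 4 for widespread and 5 for severe throughout. Do not merge the numbers or report just the worst.

3. Visit at least three times, starting when the susceptible sisters first show disease. An early advantage can disappear within weeks.

4. Compare each line with its sister by a Mann–Whitney test per symptom, correcting for all comparisons. Use plot medians, since plots are your replicates.

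5. Quantify viral DNA in young leaves by digital PCR, relative to a tomato gene. Divide the sister's load by the line's load, and see which symptoms track the reduction. Evidence that symptoms part company comes from a single gene, host and virus, so yours may behave differently.

6. Keep the segment if independent lines reproducibly carry less virus and improve in at least one symptom, even if they look much worse than the donor. Describe what remains as incomplete protection. Better appearance with equal virus suggests tolerance. Commit to the informative symptom before next season.

Whitefly infection avoids any Agrobacterium delivery artefact, but confirm any later agroinoculation result without bacteria. If nothing improves, examine the splice isoform and protein before abandoning the candidate. Success implicates the whole segment, so crediting the gene itself needs a transgene or knockout.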